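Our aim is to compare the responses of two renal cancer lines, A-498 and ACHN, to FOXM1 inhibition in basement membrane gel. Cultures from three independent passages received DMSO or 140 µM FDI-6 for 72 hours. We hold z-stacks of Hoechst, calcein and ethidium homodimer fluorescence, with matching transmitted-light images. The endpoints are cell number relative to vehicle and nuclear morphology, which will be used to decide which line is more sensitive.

Counting stained nuclei is standard, but it could misrank these lines, because FDI-6 may render about half of cells Hoechst-negative without making them ethidium-positive. That proportion is not established for every line, so we will measure it in both.

We will segment bodies from calcein regardless of DNA signal, include dead cells, and only then allocate DNA pieces to each body. Each body counts once, however many pieces it holds. The percentages of all cells with undetectable and fragmented nuclei will be endpoints for each gel, presented next to the morphology of the visible nuclei.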